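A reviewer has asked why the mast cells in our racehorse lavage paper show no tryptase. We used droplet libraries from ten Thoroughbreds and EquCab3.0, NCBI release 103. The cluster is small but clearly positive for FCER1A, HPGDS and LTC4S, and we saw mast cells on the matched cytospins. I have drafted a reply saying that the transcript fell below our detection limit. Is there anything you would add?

A count matrix takes its row names from the annotation, so a well-detected transcript can sit under the wrong gene's symbol. In the release you used, tryptase reportedly appears as RET. Hold the reply, because searching by name has not shown that the transcript went undetected.

Add MS4A2 and GATA2 to support the cluster's identity, then order its markers by fold change and see whether RET, or another implausible gene, is near the top. Retrieve that entry's protein from your reference and compare it with human tryptases by alignment. You are looking for strong homology, conservation of the catalytic histidine, aspartate and serine, and a length near 275 residues, a quarter of true RET's. Then use `VlnPlot(obj, features = "RET")` to check that expression follows FCER1A and MS4A2.

If so, send the reviewer the alignment and a plot captioned "tryptase (annotated as RET)". Describe the assignment as strong but indirect, with TPSAB1 versus TPSB2 unresolved. Report your cytospin percentages too, because lavage sequencing tends to recover fewer mast cells than cytology shows.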